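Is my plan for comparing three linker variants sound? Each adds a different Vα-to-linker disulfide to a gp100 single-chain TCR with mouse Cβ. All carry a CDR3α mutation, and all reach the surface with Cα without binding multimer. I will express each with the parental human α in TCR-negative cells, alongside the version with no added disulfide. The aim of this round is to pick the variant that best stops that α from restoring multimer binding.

Yes, your plan is sound. A test with α alone misleads when it is used to predict mispairing in T cells that also make β, since full-length human β can take most of the α away from the construct. You are screening stabilizing changes against one another, and this assay suits that purpose. Leaving α freely available gives each variant a demanding test, whereas β could shrink the signals you need to compare. Run it as planned, and choose the variant with the least restored binding relative to the version without the disulfide.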